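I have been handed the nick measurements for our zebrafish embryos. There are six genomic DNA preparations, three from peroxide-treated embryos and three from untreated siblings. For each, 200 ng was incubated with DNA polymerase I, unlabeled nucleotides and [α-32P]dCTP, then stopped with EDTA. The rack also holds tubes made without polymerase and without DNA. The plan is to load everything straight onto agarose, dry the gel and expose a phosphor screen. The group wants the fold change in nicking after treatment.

The label here is phosphorus-32, and that settles how I handle the tubes. With near-infrared dUTP, I would put each reaction through a P30 gel-filtration spin column first. CF680R-dUTP and some batches of Atto680-dUTP contain fluorescent impurities that run alongside genomic DNA, making incorporation look higher and treatment effects look smaller. No dye stock went into these reactions, and the screen records radioactivity. That source of error is absent, so I will load directly as planned.

1. Working behind the appropriate shielding, I will load equal amounts of DNA and give both control tubes their own lanes.
2. I will run the gel until the free nucleotide is well clear of the genomic DNA, stopping before it enters the buffer. I can then cut off that end and put it in radioactive waste.
3. I will stain the gel and measure the DNA in each band against mass standards, so that uneven loading does not pass for damage.
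4. After drying the gel, I will choose an exposure that leaves the strongest band unsaturated. I will look over the control lanes as I would in any labeling experiment.
5. Using identical boxes, I will calculate (sample counts − no-polymerase counts) / micrograms of DNA for each band.
6. I will divide the treated mean by the untreated mean and show the spread among preparations.
7. If linearity has not been established for these conditions, I will label mixtures of treated and untreated DNA at a fixed total mass and check that the counts follow a straight line.

The polymerase can add several labeled nucleotides at one nick, so my report will give relative labeling. An absolute count would need a standard of known nick density. The stopped reactions can go on the gel this afternoon.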